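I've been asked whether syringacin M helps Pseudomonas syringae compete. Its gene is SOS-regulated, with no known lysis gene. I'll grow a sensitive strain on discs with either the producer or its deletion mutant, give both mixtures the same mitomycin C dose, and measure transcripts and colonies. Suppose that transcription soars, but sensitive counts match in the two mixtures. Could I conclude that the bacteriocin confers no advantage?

Direct drug toxicity isn't my concern, since both mixtures get the same dose. What bothers me is treating expression as proof of arrival, because a protein held away from its workplace seems to have no function. Macrophages can be rich in the channel CALHM6 yet release no ATP through it, probably because it stays inside until they're activated.

My bacteriocin probably stays inside too, so equal counts could hide a real advantage. They would show only that induction wasn't enough, which is what to expect from mitomycin C or UV.

What releases syringacin M is drying. I'll grow both mixtures for 16 hours at 28°C, hold the discs over saturated MgCl₂ for 4 hours, and check that viable producers fall about 100-fold. Then I'll regrow them unrinsed on fresh King's B with a 1 mM CaCl₂ overlay, alongside undried controls, and compare producer with mutant at hour 48.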